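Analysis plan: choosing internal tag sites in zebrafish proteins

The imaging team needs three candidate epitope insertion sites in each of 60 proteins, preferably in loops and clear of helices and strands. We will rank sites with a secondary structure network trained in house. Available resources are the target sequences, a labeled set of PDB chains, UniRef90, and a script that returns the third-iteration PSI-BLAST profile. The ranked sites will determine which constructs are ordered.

Site rankings inherit the predictor's errors, so we will settle its inputs first. Late search rounds recruit distant proteins whose loops may lie elsewhere. The script's third-round profile could thus be a point or two less accurate per residue than the first two together.

1. We will search complete training and target sequences with `-num_iterations 2 -save_each_pssm -save_pssm_after_last_round` and `-out_ascii_pssm`, allowing thousands of hits at an initial inclusion E-value of 0.001.
2. After spot-checking that both profiles are saved, we will combine their 40 raw log-odds with one-hot residues. Early-converging searches will contribute their first profile twice.
3. Because this advantage does not appear in every lab, validation will compare the combination with individual rounds and sigmoid scaling, using repeated seeds and resampling by chain. Widespread low hit counts will prompt a small trial appending round 3.
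4. The chosen model will be tested once, on chains below 25% identity to all development chains.
5. We will rank sites by mean predicted loop probability across five residues and nominate the best three in separate loops for experimental confirmation.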